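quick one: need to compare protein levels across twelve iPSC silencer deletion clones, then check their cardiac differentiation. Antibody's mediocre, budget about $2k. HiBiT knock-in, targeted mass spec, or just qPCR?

I'd use targeted mass spec (PRM) at a core, provided your protein is reasonably expressed in iPSCs. It needs no antibody or further editing, and twelve clones may fit $2k, though get a quote including replicates.

Pilot the parent first to confirm that two or three unique peptides are detectable. Then submit about a million cells per sample, ideally from three passages, with unedited sibling clones as controls. Match confluence, and wash well to remove medium and matrix proteins.

- Run qPCR regardless. A silencer should act on transcription, so it's a good, cheap screen, although it can't establish protein levels. If the quote is too high, use it to choose four clones for PRM.
- HiBiT means editing and validating twelve lines again. It's better for extensive time courses, in which case tag the parent and remake the deletions. Still score differentiation in your untagged clones, since a tag might weaken the protein enough to hide the effect of a modest increase.
- If PRM can't detect the protein, try your antibody on a western with a knockdown control and total protein normalization.

For differentiation, take three deletion clones and two controls through three independent runs, scoring cTnT by flow around day 15. Check karyotypes and titrate CHIR99021 first, since clonal differences in its optimum can mimic a phenotype. If the $2k must cover this too, go straight to the four-clone PRM. Save pellets along the way, as the silencer may only matter during differentiation.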